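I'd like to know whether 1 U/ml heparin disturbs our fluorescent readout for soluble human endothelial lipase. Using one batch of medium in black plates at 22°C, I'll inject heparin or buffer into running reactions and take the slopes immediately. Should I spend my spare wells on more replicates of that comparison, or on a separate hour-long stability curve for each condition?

Putting an additive into only some portions of a fragile enzyme raises the possibility that they will decay at different rates. To produce a gap, however, that process needs time between mixing and measurement. At 37°C, this heparin dose takes the lipase's half-life from about 25 minutes to 15, even as it blocks the inhibitor ANGPTL3. After a preincubation, the extra loss can pass for inhibition unless heparin has its own time-matched baseline.

Your design has no such interval. Both sets of wells share the same history until injection, and you measure at once, so stability curves would describe a wait that your samples never undergo.

Choose the replicates. Inject equal volumes, include enzyme-free blanks for both additions, and compare the blank-subtracted linear slopes directly.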